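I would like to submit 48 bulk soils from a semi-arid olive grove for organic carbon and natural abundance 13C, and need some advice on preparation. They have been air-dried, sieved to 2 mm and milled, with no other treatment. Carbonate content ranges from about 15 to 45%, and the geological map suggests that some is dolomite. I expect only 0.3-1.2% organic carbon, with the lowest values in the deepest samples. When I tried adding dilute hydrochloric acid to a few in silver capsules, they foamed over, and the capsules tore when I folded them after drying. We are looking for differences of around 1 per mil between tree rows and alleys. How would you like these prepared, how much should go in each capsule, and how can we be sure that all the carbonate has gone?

I would acidify these in tubes before encapsulating, as there is too much carbonate for capsule treatment, and fumigation can leave dolomite behind. Weigh 1 g into a 50 mL tube and add 25 mL of 1 M HCl in small portions. Once fizzing subsides, hold it loosely capped at 50 to 60 °C for two hours and leave overnight. Centrifuge, and repeat with fresh acid, checking that the liquid stays below pH 2. Rinse three or four times, dry at 50 °C, weigh and regrind. Multiply measured carbon by residue mass over starting mass to get the original content.

Aim for about 0.3 mg of carbon in tin capsules, roughly 20 mg of residue for topsoils and 50 to 70 mg for the deepest. Send a few first to confirm the amounts, along with spare untreated soil.

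Lack of fizzing proves little, and just 4% of the measured carbon coming from carbonate shifts the result by about 1 per mil. Re-treat your deepest, most dolomitic samples and check that the isotope value stays within about 0.2 per mil. Also process a carbonate-free soil untreated, acidified, and acidified after adding dolomite, which reveals both acid bias and incomplete removal.

Rinsing loses some soluble carbon, so treat rows and alleys together in random order, duplicating one in five. If losses prove large, dry the acidified slurry without decanting, although the salts make it hygroscopic.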